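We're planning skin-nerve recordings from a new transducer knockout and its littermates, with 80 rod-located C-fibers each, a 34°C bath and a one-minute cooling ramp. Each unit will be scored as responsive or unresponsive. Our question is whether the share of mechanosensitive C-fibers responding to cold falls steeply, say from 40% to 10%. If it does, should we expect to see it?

A sample of that size, collected by touch, may leave out an infrequent type. That does damage when a handful of individuals carry disproportionate weight in the conclusion. It probably explains how probing can miss the few vigorous cold fibers in TRPM8 knockouts and make their residual sensitivity look too weak.

You may miss such fibers too. With yes-or-no scoring, though, the most vigorous unit counts no more than the weakest. A class absent from 80 units is unlikely to exceed about 4%, which is already covered by your sampling error and cannot create or erase a thirty-point gap.

So expect a fall that large to show clearly. Use the rod, cool every unit you find, and report both proportions with confidence intervals.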